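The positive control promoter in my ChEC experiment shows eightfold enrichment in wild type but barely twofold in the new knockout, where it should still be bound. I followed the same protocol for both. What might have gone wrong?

Most likely the knockout digested differently, even with the same protocol. Mutants often differ in cell wall, size and growth, and both too little and too much cutting flatten enrichment. I'd consider these causes in order.

1. The digestion missed its window. Poor permeabilization leaves little specific cutting, while overdigestion raises background. Harvest both strains at an OD600 of about 0.5 to 0.7, disperse clumps, match cell numbers and use the same fully dissolved digitonin. Then compare time points with similar digestion.

2. The fusion is reduced or damaged in the new strain. Check the tag by PCR and Western blot, and test an independent transformant. If only one clone is affected, replace it. If all have less protein, the deletion probably affects its expression or stability.

3. The normalization changed. Look at the fusion and control signals separately, since more cutting in the free MNase control or at a reference locus can shift the ratio by itself. Use free MNase in the knockout background and more than one negative region. Blot that control in both strains too, since a knockout can change its expression. If its level or depth-scaled signal differs, divide the fusion's promoter signal by its signal at that gene's transcription end site instead. Gene ends are accessible and get the same digestion, so they work provided your factor doesn't bind there and the knockout doesn't selectively alter them. Free MNase, scored separately this way, should be low and similar in both strains. Judge this across a set of targets, since single genes are less certain.

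4. Binding really is lower. The deleted gene could affect recruitment or promoter activity indirectly, particularly if the strain grows slowly.

The quickest check is to look at several other known targets and run your leftover DNA on a gel. If all targets are weak, suspect digestion, the fusion or scaling. Less cutting than wild type points to permeabilization or low fusion levels, while a much shorter smear points to overdigestion. If only this promoter is weak, a real local change becomes the best bet.

For the next attempt, run wild type and two knockout clones side by side, sampling without calcium and at about 30 seconds, 1, 2, 5 and 10 minutes. Save cells from those cultures for the blot. If enrichment stays low throughout despite normal protein and digestion, test the promoter by ChIP-qPCR, using the fusion's epitope tag if it has one.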